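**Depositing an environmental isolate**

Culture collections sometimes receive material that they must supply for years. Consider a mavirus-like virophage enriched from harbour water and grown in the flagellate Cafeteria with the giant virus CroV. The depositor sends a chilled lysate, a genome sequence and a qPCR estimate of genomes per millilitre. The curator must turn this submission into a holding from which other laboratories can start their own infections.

The holding should consist of frozen cells that carry the virophage in their genomes. Frozen lysate is a poor choice because free particles reportedly lose infectivity, a loss that qPCR would not reveal. The evidence is thin, and a curator can check it by comparing multiplication from chilled and thawed portions.

Within two weeks of harvest, filter the lysate twice at 0.22 µm to remove CroV. Add several doses to a host lacking inducible virophages, and passage for a week. Select a culture whose washed cells contain 0.1–0.3 virophage copies per host genome, dilute to 0.3 cells per well, and screen the resulting clones by polymerase B qPCR. Cryopreserve carriers alongside the unmodified host, and keep CroV at 4 °C, renewing it every few months.

To fill an order, expand a thawed clone and add CroV at a multiplicity of infection (MOI) of 0.01–0.1. The yield is usually low, so amplify the twice-filtered harvest once in unmodified host, with virophage at MOI 0.01 or less and CroV at 0.1. Only isolates that integrate and reactivate can be held this way, so recover and sequence the virophage before cataloguing it.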